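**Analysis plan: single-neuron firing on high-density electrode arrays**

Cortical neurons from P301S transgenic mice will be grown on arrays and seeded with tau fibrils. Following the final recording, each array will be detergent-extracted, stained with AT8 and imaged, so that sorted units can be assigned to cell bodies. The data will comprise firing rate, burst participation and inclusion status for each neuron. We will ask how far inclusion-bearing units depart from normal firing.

**Design.** Normal firing will be measured on separate, unseeded P301S arrays. In seeded P301S cultures, extraction leaves inclusions but removes diffuse and punctate AT8 from surrounding neurons, whatever instrument records them. Treating every unstained unit as normal could therefore understate the departure. The signal may represent early pathology or secondary phosphorylation, and we will not presume that it impairs firing. Seeded and unseeded non-transgenic arrays will also be recorded.

**Pilot.** Laboratories differ in what they find for both staining and network activity, so we will assess each in our own cultures. Replicate seeded and unseeded P301S coverslips will be fixed in 4% paraformaldehyde without detergent, then permeabilised and stained for AT8 and MAP2. Extracted sisters will confirm insoluble inclusions. Somata and neurites will be imaged at fixed, sensitive settings, with some weak axonal signal allowed for at baseline. A blinded analyst will quantify AT8 in neurons lacking inclusions.

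**Classification.** If the seed-induced rise in unextracted AT8 exceeds between-replicate scatter, arrays will be stained without extraction. A scorer without access to spike data will label neurons as inclusion-bearing, diffuse or punctate only, or within baseline. Initial thresholds will lie at the 95th to 99th percentile of identically processed unseeded P301S neurons. As these classes are unvalidated, comparisons among them will be exploratory.

If unextracted AT8 is comparably high or low in both conditions, we will score inclusions only, using pFTAA. The remaining neurons will still be regarded as possibly affected.

**Comparison.** Firing rate and burst participation will be compared among groups, accounting for array and culture preparation. Differences from unseeded arrays will not be read as evidence of a cell-autonomous effect. Neighbouring units will count as unaffected controls only if both their staining and their activity match unseeded P301S neurons. If either differs, or too few units qualify, the primary estimate will use the unseeded P301S arrays.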